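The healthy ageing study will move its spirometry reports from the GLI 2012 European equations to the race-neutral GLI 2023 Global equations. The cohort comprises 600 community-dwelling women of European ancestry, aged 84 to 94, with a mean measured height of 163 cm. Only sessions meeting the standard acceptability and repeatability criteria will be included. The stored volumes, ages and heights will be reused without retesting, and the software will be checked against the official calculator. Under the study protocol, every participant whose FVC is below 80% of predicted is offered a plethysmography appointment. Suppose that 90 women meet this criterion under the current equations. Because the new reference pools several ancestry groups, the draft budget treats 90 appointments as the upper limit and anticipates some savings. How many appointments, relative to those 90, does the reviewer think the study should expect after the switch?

The volumes, ages and heights stay the same, so neither poor effort nor height lost through a stooped spine can by itself move anyone across the threshold. Checking against the official calculator takes care of coding errors. Since the protocol uses 80% of predicted, changes in the lower limit of normal are also irrelevant. I only need the direction in which predicted FVC moves for these particular women.

Pooling ancestry groups generally lowers predictions for Europeans, because several of the added groups have smaller average volumes at a given height. That raises percent predicted and reduces referrals. But who supplied the reference measurements at ages 84 to 94? Very old participants are scarce in the GLI data and predominantly European, with the other groups thinning out at younger ages. Weighting the groups cannot supply ninety-year-olds who were never measured. The reason for expecting a lower prediction is therefore weakest exactly where this cohort sits.

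The Global equations were also refitted, with their own age curve and height dependence. A curve pulled down by a mixed population in middle age, then anchored by Europeans in old age, should decline more gently and could meet or cross the European curve. Pooling shorter groups with smaller lungs also tends to steepen the height dependence, and 163 cm is tall for women this old. Both effects erode the saving, and together they could reverse it.

Even a small reversal would matter. With 15% of the women below the threshold, and assuming a spread of about seventeen percentage points, each 1% rise in predicted FVC adds six or seven appointments. A rise of 2% would take the total past 100.

I would expect modestly more than 90 appointments, with about 100 as a working figure. I am much surer that 90 is an unsafe ceiling than I am of the size, or even the existence, of an increase. Before the budget is fixed, I would run the 600 stored records through the new equations, which will give the exact number.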